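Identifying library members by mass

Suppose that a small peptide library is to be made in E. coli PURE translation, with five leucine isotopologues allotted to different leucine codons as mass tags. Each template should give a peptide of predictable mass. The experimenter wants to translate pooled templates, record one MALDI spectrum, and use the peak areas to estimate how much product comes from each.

The estimate depends on faithful tagging, because a misread codon can move signal into another member's peak. Replacing just the broad wobble readers, Leu(UAG) and Leu(UAA), with unmodified transcripts leaves more misreading than replacing all five leucine tRNAs, even with hyperaccurate mS12 ribosomes. Therefore combine those ribosomes with five precharged transcripts, each at 5 µM. About three quarters or more of the reading at each codon will then be correct. Measure the remainder with single-codon reporters, and include those shares, along with isotope overlap, when fitting the pooled spectrum.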